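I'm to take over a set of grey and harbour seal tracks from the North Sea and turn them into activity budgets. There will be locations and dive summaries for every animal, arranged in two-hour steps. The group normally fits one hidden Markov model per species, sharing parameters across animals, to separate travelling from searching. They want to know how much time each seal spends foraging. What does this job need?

The biggest decision is how many movement states I allow. With only two, intermediate movement has nowhere of its own to go, and some slow, winding track ends up as transit. A second search state adds almost no search for some seals and over 40% for some harbour seals, so I can't repair the budgets with one multiplier.

I'll therefore fit two pooled models per species, holding non-diving and unknown intervals fixed in both. One gets search and transit. The other gets focused search, broad search and transit, named in order of increasing step length and directional persistence. After looking at BIC and the fitted distributions, I'll tabulate each seal's search share under both and map the intervals that change label.

Resting or slow travel can resemble search, so my column heading will be "putative foraging".

If the group's conclusions survive, I'll keep two states. If they change and the relabelled stretches don't look like search, or I can't inspect them, I'll supply both budgets. If they change and those stretches are slow and winding, I'll deliver the three-state budget with focused and broad search listed separately.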